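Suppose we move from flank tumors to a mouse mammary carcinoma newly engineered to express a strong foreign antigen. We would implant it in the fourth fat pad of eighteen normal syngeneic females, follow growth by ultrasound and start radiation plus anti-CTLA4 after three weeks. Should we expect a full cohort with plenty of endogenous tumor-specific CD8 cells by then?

**Best answer:** You're counting on a long encounter between a responder and something it is equipped to remove quickly. Such encounters become chronic only if the target survives the opening round. Where it doesn't, there is no late stage to examine.

Your foreign antigen could provoke enough early CD8 killing to stunt or clear the fat pad grafts. I would suspect an incomplete cohort, and any spontaneous regressions after treatment begins could be miscredited to therapy.

In subcutaneous pancreatic tumors, the fix is to remove CD8 cells temporarily, even though they are the readout. A lone 200 µg intraperitoneal injection of depleting anti-CD8 at implantation can secure tumors in all hosts. Within about three weeks the cells return and accumulate in the tumor with exhaustion markers, probably because it keeps providing antigen.

That evidence is narrow, and your line and site may differ. Pilot the dose against an isotype control, comparing take, growth and CD8 cells per gram. Follow blood counts using a staining antibody that the depleting one doesn't block.

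Cures are less predictable. Short interruptions of the implantation response can prevent them with your combination, and a start three weeks after anti-CD8 hasn't been tested. Give undepleted mice the same treatment, compare outcomes and measure CD103 on tumor-specific CD8 cells in both arms.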